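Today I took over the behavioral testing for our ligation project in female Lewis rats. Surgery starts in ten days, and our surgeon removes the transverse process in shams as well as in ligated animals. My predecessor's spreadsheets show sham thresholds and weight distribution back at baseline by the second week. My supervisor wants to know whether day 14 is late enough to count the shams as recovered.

Above all, I must keep testing beyond the withdrawal threshold and grade each reaction. Those spreadsheets cannot show whether a painful force now provokes licking where it once caused simple withdrawal, so they could hide hyperalgesia.

I will add age-matched naive females and test both hind paws before surgery and on day 14. Each filament, from about 0.008 to 100 g, gets five applications at least five seconds apart. Scores from 0 to 4 stand for nothing, slight contraction, withdrawal, moving away, and licking or biting.

My measure is the area under max(mean score − 1.2, 0), from the force that scored 1.2 preoperatively to the strongest filament. I will subtract each paw's preoperative area from its final area and examine both signed and zero-floored changes. Day 14 is acceptable only if the confidence interval for operated-side shams minus naives rules out a meaningful excess, given naive retest variation. If an excess remains, I will suggest four weeks.

Support comes from young male Wistar rats and other labs' results vary, so I need to check our females directly.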